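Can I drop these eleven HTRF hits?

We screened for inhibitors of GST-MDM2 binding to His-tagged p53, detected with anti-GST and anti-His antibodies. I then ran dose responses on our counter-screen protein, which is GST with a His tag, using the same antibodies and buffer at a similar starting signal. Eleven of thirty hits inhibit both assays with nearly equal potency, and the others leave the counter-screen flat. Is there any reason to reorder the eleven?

Most people would begin by striking off everything that inhibits the counter-screen as strongly as the primary assay, and here that is correct.

The time to hesitate is when the counter-screen protein is the target itself carrying both tags, or a close relative of either partner. A real ligand can bind such a protein and may lower its signal even with the partner absent. Those hits have to be kept until a matched tag-only control has been run.

Your protein is just His-tagged GST, so you have already run the tag-only control. There is no MDM2 or p53 in those wells, and binding to either cannot explain the lost signal. With the same antibodies and buffer, equal potency points to interference with the tags, antibodies or optics. Drop the eleven.

Take the other nineteen forward. Look over their 620 nm donor readings, then measure binding to GST-free MDM2 by SPR or thermophoresis, since a flat counter-screen does not tell you where they bind. Follow with co-immunoprecipitation, normalised to recovered bait, and a cellular activity assay.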